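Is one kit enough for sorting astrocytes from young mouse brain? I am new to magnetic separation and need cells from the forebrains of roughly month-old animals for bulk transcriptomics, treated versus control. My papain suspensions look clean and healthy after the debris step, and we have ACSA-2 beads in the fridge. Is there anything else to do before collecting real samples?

Most people go straight to ACSA-2 selection, but at that age it can deliver about one oligodendrocyte-lineage cell for every two astrocytes. A clean-looking suspension still contains these O4-positive cells. They probably bind the beads themselves, so extra column passes are unlikely to help.

Take them out beforehand. Keeping everything cold, Fc-block for 10 minutes and give anti-O4 beads 15 minutes at the manufacturer's dose. Wash, apply to a rinsed MS column on the magnet, and **save the unbound fraction plus three 500 µL rinses**. Now do your ACSA-2 labelling and selection on that material, using two successive fresh columns. Never add both beads together, or the depletion column will trap your astrocytes. Myelin removal beads may miss cells with little myelin, so do not assume they can substitute.

Budget for roughly 85% astrocytes. That estimate is not well replicated, so compare depleted and undepleted halves of one prep by flow cytometry for ACSA-2, O4 and viability. If O4 stays well above 5–10% of live singlets in either treatment group, titrate the beads or deplete again.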